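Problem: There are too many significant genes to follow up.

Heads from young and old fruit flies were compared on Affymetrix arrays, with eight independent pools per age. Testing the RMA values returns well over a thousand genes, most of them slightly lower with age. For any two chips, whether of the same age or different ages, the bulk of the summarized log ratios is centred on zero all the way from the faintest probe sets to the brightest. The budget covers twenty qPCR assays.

Most people would first sort the significant genes by fold change and choose the relevant ones near the top. That is the right move here.

It would be premature if the chips disagreed in a way that depended on brightness. Distortion of that kind can survive RMA, especially when decreases outnumber increases or the reverse, and it can make hundreds of steady genes look slightly altered. It calls for lowess curves fitted to rank-invariant genes before any testing. In this case, however, chip-to-chip ratios centre on zero over the whole signal range, leaving no curve to correct. The length of the list is no reason to normalize again.

Keep the present results and false discovery threshold. Order the passing genes by absolute log2 fold change, merge duplicate probe sets, and favour transcripts abundant enough to measure reliably. Reserve a few assays for stable reference genes, and spread the remainder across the processes of interest. Run them on newly collected flies, and publish the complete list with its effect sizes.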